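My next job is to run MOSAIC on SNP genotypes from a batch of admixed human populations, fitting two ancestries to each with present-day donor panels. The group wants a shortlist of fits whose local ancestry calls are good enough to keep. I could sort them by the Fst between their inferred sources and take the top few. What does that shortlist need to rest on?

Sorting on divergence won't do it. Among real human MOSAIC fits, source Fst has almost no correlation with expected accuracy. I need Rst, which asks how differently my panels relate to the two sources and does follow expected accuracy, if modestly.

So I'll give each segment to its likeliest ancestry, building partial genomes for sources a and b. Fits with hardly any minor ancestry go aside, because Fst estimation fails there. Then I'll get Weir–Cockerham Fst, F, between each source and each panel p, and average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over panels. That is Rst.

I also need expected accuracy itself. With haploid ancestry probabilities X at G positions, E[r²] ≈ [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], averaged over ancestries. I must remember that it runs higher than true accuracy.

There is no established pass mark for Rst, so I'll compare across the batch. Fits that do well on both numbers make my shortlist, and none gets there on a large Fst alone.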